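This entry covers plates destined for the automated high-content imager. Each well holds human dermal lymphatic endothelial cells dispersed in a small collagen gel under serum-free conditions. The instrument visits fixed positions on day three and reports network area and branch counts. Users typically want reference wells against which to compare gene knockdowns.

Users ordinarily dispense blood endothelial medium (IL-3, SCF, SDF-1α, FGF-2 and insulin), but it yields mainly unstable-looking lymphatic cords, which software can miscount as tubes.

1. Supplement it with 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin to counter regression. VEGF-C and phorbol ester are unnecessary.
2. Dispense immediately after gelation, so that protection starts early.
3. Replenish everything at 48 hours and fix at 72, because hollow networks emerge in that window.
4. Compare confocal cross-sections with drug-free wells, since the evidence comes from just one laboratory.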